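When does missing signal mean missing DNA? A bacterial genome assembled from short unpaired reads may be almost full length yet lack half its transfer RNA genes. They lie in repeats too long for the reads, and extra depth does not restore them.

Likewise, real duplications in human genomes often go unconfirmed by short reads. Their junctions are usually recognisable, but accurate reads across them are scarce, probably owing to poor sequencing there. The mechanisms differ, but each method consistently shortchanges particular sequences.

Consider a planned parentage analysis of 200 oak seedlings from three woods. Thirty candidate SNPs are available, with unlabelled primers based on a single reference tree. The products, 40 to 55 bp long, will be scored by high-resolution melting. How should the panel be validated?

This method also infers absence, since a homozygous call asserts that no second allele exists. The vulnerable sequence, corresponding to the repeat or junction, is a chromosome that mismatches a primer. Overlook its allele and a true parent may be excluded.

Even a 5' mismatch can shift a heterozygote toward the curve of the fully matched homozygote, probably by unbalancing amplification. Examine about 24 diverse oaks and rerun any additional heterozygote shapes. Then sequence roughly 500 bp from unusual heterozygotes, normal heterozygotes and apparent homozygotes. Use outside primers, because the small product merely repeats the primer sequence. Wherever a primer site varies, substitute a spare marker.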